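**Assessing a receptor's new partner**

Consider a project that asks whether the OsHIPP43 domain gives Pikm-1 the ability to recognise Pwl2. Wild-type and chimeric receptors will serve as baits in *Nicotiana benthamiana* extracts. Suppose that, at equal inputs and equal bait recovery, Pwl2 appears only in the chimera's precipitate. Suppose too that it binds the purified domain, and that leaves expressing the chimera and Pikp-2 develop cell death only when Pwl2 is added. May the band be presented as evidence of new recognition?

A co-immunoprecipitation band reports association with some part of the bait, either directly or through other proteins. Its meaning therefore depends on what happens with a bait that lacks the part of interest.

This matters most when a band survives a domain swap. The original effector, AVR-PikD, still comes down with the Pikm-1/OsHIPP43 chimera, although it neither activates that receptor nor detectably binds the purified replacement domain. It also comes down when the integrated domain is removed altogether. A retained band of that kind calls for comparison with a domain-deleted receptor, and recognition has to be judged by activation.

The Pwl2 band, however, is gained through the swap. Wild-type Pikm-1 has the same CC and NB-LRR regions and fails to recover Pwl2, so the informative comparison is already on the blot. Binding to the isolated domain and effector-dependent cell death agree with it. The ordinary reading is correct, and no further construct is needed to reach it.

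The work can be written up in the usual way:

1. Display the inputs, showing that Pwl2 was equally available to both receptors.
2. Display the recovered baits and the Pwl2 signal at the same exposure, so that the empty wild-type lane can be interpreted.
3. Cite the purified-domain assay as the evidence for direct binding.
4. Give the cell death scores with Pikp-2 beside the no-effector scores, as the evidence for activation. Name the helper, since this chimera is autoactive with Pikm-2.
5. Reserve claims about disease resistance for a separate test in the crop.

Present the band with these supporting results, and conclude that the swap confers recognition of Pwl2.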